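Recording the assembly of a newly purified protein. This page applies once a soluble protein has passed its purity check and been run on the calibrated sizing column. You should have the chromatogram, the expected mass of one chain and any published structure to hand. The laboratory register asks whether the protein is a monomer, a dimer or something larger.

1. Treat the column's answer as tentative, even if it matches the structure. Shape and dilution affect retention, so a hexamer can resemble a tetramer.

2. Compare your exact sequence with the published one, because a lone cysteine difference between strains can reorganise the subunits.

3. Run reduced and unreduced SDS-PAGE to expose disulfide-linked dimers. If they are present, determine native masses with and without DTT, as these dimers may assemble further.

4. Above all, weigh the species directly, preferably twice over. Use native mass spectrometry (about 0.2–40 µM, in volatile buffer) and mass photometry (about 100 nM, blind below 30–40 kDa). Neither infers mass from shape. Divide each mass by that of one chain.

5. Change the concentration and the delay after dilution, since one condition can hide other forms. Moving proportions imply equilibrium, whereas a fixed mixture suggests trapping.

6. Confirm that the methods agree at similar concentrations. Register each species with its variant, buffer, redox state and concentration, because the answer can depend on all four.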